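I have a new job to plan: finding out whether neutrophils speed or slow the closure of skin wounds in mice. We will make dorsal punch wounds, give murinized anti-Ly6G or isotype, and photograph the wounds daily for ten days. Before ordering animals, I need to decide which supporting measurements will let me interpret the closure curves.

The natural first move is to stain some blood, see that neutrophils are missing, and trust the curves. But in mice with TPA-inflamed skin, this antibody raises blood monocyte counts while wiping out neutrophils. I don't know whether wounded mice respond that way. Monocytes take part in repair, so I need to find out.

My reference will be wounded mice on isotype, because injury itself mobilizes leukocytes. I'll count neutrophils and monocytes in blood 24 hours after every dose and in wound tissue at the endpoint. The injected antibody hides Ly6G, so I'll build the gates from CD45, CD11b, Ly6C and scatter, with Siglec-F to exclude eosinophils.

Percentages won't do. Subtracting neutrophils can make monocytes look more plentiful without adding a single cell. I'll digest a fixed area, add a known number of beads, and multiply that number by the ratio of cell events to bead events.

If neutrophils are gone and monocyte numbers match controls precisely enough to exclude a meaningful gain, I'll stay with this antibody. If they are higher in either blood or wound, I'll repeat with rat 1A8 and a separate matched isotype before interpreting closure.

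In the TPA model, the rat antibody is given at 200 μg intraperitoneally four times in two weeks, and depletes less completely without measurably lifting monocytes. For wounds, that is only a starting point for a pilot. I'll need to show unchanged monocytes and substantial tissue depletion on the last day, since the mice may neutralize a rat protein.

A null result with rat antibody could just reflect leftover neutrophils, so I'll lay both sets of curves side by side. If they agree, extra monocytes probably aren't the reason. If they diverge, or the rat antibody depletes badly or lifts monocytes too, I'll suspend judgment and try a genetic neutropenia model, counted the same way. Today I'm ordering beads and expanding the panel.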